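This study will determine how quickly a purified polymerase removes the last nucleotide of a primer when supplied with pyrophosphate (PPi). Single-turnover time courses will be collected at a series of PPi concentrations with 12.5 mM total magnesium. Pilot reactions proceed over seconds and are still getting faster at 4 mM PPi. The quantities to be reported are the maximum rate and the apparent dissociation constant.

Stopping at the Mg-PPi solubility limit, near 5 mM, would leave the plateau undefined. We will therefore premix PPi with metal-free enzyme–DNA, initiate with magnesium, and titrate to 12 mM, sampling ahead of precipitation at roughly 30 seconds. Observed rates will be fitted directly to k = kmax[PPi]/(Kd,app + [PPi]). Provided a step other than chemistry limits the rate, no metal-occupancy factor will be applied, since it would exaggerate the effect of chelation. Because supporting evidence is narrow, we will measure turbidity onset and repeat any unexpectedly slow high-PPi reactions with extra magnesium.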